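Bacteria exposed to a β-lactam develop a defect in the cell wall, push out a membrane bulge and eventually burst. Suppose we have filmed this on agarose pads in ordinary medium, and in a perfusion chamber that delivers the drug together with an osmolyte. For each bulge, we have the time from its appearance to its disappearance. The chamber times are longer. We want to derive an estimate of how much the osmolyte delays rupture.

Subtracting the pad lifetime from the chamber lifetime would credit the osmolyte with any delay caused by flow.

To see why, start with membrane tension, pR/2, where p is turgor pressure and R is bulge radius. As the wall defect widens, R grows until the membrane fails, typically within a few minutes on pads. Even gentle flow can detach a bulge. It then stops growing and can persist, whatever happens to its parent.

Now let T be a lifetime summary, such as the median, and insert a flow-only condition:

T(osmolyte with flow) − T(pad) = [T(osmolyte with flow) − T(flow only)] + [T(flow only) − T(pad)].

Only the first bracket reflects adding osmolyte, and its terms can still mix attached and detached bulges. The procedure follows.

1. Measure the flow-only term with the same device, flow rate, drug and medium switch.
2. Image at least every two seconds, for long enough to capture persistent bulges.
3. Start timing at a fixed radius, such as 0.2 μm. Where a cell has several bulges, time the first to rupture.
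4. Score detachment when a gap opens or the bulge moves independently, then follow bulge and body separately. Inspect any stalled growth.
5. Stop at rupture and take the radius from the preceding frame. Censor bulges that leave view or outlast the movie. Tally separately events shorter than one frame or one second, whichever is longer.
6. Report detached fractions and lifetimes with and without detached bulges. Treat detachment as a competing outcome, since dropping it preferentially removes long-lived bulges.
7. Use bootstrap intervals and distribution-free comparisons, because lifetimes are roughly exponential.

Evidence for the flow effect is limited, and detachment's share is unknown, so this scoring is a precaution. Plot radius against time for the longest survivors and look for plateaus after separation. If attached bulges also outlast those on pads, examine other platform differences and repeat with less flow.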